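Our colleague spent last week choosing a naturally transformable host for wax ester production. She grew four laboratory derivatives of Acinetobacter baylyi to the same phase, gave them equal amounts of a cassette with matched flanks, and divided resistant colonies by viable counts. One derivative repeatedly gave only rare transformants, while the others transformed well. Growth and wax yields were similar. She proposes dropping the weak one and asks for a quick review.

Her decision is sound. A low rank can mislead in Vibrio induced with tfoX alone, where a shortage of the second regulator, QstR, may hide a good host and co-expressing both is worth testing. These strains are Acinetobacter, however, and their competence does not run through that circuit, so the retest has no place here. She has matched growth phase and donor, and the weak derivative offers no production advantage. She should compare replicate frequencies on a log scale, verify several integrants by PCR, and continue with the best performer.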